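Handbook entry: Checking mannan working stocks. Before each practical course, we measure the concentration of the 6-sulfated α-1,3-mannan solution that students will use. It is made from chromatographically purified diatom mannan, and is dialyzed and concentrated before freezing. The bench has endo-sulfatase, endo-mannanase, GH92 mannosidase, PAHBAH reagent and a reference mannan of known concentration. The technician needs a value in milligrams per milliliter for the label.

1. Digest a diluted aliquot directly, with no further cleanup. These enzymes can fail on culture medium that has only been concentrated and desalted, because other exuded material remains, and such samples need anion exchange first. This stock is already purified, so another column would only lose material.

2. Use all three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS at pH 7.5, with 0.5 M NaCl and sea salts. The sea salts supply calcium, and excess enzyme helps digestion reach completion.

3. Prepare a matching tube with heat-inactivated enzymes, which measures the background from the stock and reagents.

4. Digest a dilution series of the reference alongside, so that standards and sample yield the same product.

5. Develop all tubes with PAHBAH. It responds to the reducing end of mannose-6-sulfate, the main product, so no additional sulfatase is required.

6. Subtract the background, read the concentration from the curve and multiply by the dilution factor. Write that value on the label without a recovery correction, since the assay involved no column.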